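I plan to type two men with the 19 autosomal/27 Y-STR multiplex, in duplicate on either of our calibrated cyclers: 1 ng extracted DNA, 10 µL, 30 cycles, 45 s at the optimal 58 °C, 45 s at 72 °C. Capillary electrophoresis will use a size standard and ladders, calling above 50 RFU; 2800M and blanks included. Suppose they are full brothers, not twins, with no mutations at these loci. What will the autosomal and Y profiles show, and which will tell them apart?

Both brothers inherited their father's Y chromosome, so without mutations they carry the same alleles at all 27 Y-STRs. Their autosomal alleles were drawn separately from each parent. At each locus, they have a 25% chance of inheriting the same two parental copies, a 50% chance of sharing one, and a 25% chance of sharing neither. Allowing for alleles that happen to be the same length, their genotypes will match at roughly 35–40% of loci. The chance of matching at all 19 is roughly one in a hundred million.

Could using either cycler create a false difference? Annealing would probably have to shift by a couple of degrees or more to cause dropout or spurious products. Calibrated blocks usually agree within about half a degree, and 58 °C is the optimum, so this should affect peak heights only slightly. With 1 ng of template, true alleles should sit well above 50 RFU. The ladders standardise the calls, and the duplicates and 2800M would reveal a faulty run. Either cycler will do.

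Expect complete, concordant duplicates, the known 2800M genotype and clean blanks. The Y haplotypes will be identical, consistent with a shared paternal line but unable to separate the men. The autosomal profiles will share many alleles yet differ at roughly 12 of the 19 loci, so the autosomal STRs will tell the brothers apart.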